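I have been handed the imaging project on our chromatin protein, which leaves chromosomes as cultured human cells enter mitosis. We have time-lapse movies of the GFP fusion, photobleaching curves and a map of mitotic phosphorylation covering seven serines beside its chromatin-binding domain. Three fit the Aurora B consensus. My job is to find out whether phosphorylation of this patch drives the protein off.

I could replace all seven with alanine and watch for protein stranded on chromosomes. But those side chains might also help it grip. Losing all seven could let it slip off unphosphorylated, giving normal movies even if the wild type depends on the kinase. A smaller change might remove the trigger and preserve the grip.

So my first order will include alanines at the three consensus sites, overlapping pairs of those, the three plus a neighbour, the other four alone, and all seven. I will also put glutamates at the consensus sites. Everything gets imaged beside wild type, at matched expression with the endogenous protein depleted.

I will pursue whichever construct lingers most, however few changes it carries. The glutamate version should clear more readily, though mimics can fail. If the seven-site mutant takes up less phosphate from purified kinase yet clears better than the triple, I will suspect a bypass and ask whether it still leaves after kinase inhibition.

Evidence for such masking is thin, and looser binding is an inference, so I will compare salt extraction too.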